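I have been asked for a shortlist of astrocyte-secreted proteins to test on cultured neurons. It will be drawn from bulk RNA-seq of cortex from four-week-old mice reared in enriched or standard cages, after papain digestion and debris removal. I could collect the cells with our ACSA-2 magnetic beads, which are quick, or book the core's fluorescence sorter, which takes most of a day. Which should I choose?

My shortlist only works if the RNA comes from astrocytes. With myelination under way, an ACSA-2 bead eluate can contain roughly one O4-positive cell in three. That number is thinly supported and may not fit our mice, but a secreted protein from oligodendroglia could end up on my list, especially if their share varies with housing. Speed alone cannot settle this.

I will make one bead preparation per housing group and run it on the analyzer with ACSA-2, O4, a viability stain and a cell-permeant nuclear stain. If O4 is scarce on live, nucleated single cells in both, plain beads win. If it sits mostly on debris or doublets, I will work on the cleanup and look again.

If intact positives are plentiful or uneven, I will put an anti-O4 column first and select astrocytes from what runs through. This clears most O4 signal without guaranteeing purity. A divided suspension will show me the astrocyte loss and, by qPCR, whether Mog drops relative to Aqp4.

I will start with beads, and book the sorter with an O4 exclusion gate if depletion recovers too little or fails to lower Mog.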